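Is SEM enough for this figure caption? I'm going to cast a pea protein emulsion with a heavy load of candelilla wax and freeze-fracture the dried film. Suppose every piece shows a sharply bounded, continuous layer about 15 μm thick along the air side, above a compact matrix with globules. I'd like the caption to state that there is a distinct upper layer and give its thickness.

Yes, that would be enough. The trouble with pea protein and candelilla wax films comes when someone sees no layers by fracture SEM and concludes that the wax is dispersed, since stained optical sections can still show three. In your case the layer would be clearly resolved, and you are claiming only its presence and size.

View the edge square on, measure the layer at several positions in each piece, and label the air side. Write the caption as planned, giving the mean thickness and its spread.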